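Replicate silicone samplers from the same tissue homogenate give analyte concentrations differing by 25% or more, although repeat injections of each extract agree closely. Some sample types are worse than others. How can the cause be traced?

The likeliest cause is incomplete equilibration, especially if lean tissues are worst, because the sampler depletes its immediate surroundings. Check in this order:

1. Compare congeners or analytes. Scatter that grows with hydrophobicity suggests slow uptake. Confirm with a time series or two silicone thicknesses, then use thinner silicone and roll or relocate it regularly.
2. Weigh dry samplers on a microbalance before and after exposure. If high results track weight gain, especially in fatty tissues, suspect adhering fat. Rinse briefly with water and wipe thoroughly. Absorbed lipid also carries analyte and varies between tissues, even lean ones, so correct each sampler for its own remaining gain.
3. Add labelled surrogates before extraction. Variable recovery indicates preparation losses, which surrogate correction should largely remove. Normalise to each sampler's own mass.
4. Compare samplers sharing a jar with those in separate jars. Greater scatter between jars calls for better homogenisation.

If scatter persists, check blanks and average triplicates.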